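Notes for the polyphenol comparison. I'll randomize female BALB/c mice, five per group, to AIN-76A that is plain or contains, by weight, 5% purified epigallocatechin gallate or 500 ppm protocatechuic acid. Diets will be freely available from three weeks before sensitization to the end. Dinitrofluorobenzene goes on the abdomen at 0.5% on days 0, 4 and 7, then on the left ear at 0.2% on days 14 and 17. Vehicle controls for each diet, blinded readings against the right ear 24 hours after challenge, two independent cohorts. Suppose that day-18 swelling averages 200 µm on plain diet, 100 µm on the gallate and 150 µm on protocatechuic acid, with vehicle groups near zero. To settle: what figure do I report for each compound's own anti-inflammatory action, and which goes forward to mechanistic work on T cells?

Your arithmetic gives 50% less swelling with the gallate and 25% less with protocatechuic acid, but the doses differ a hundredfold. A 20 g mouse eating roughly 3 g daily would receive about 7,500 mg/kg of gallate, against 75 mg/kg of protocatechuic acid.

That much purified gallate is well into the harmful range. It is bitter, impairs nutrient absorption and injures the liver, so over nearly six weeks I would expect reduced eating, weight loss and possibly deaths. Undernutrition and stress corticosterone shrink lymphoid tissue and suppress contact hypersensitivity, plausibly enough to explain the entire halving. Your vehicle groups and right ears cannot reveal this, because they have no response to suppress. The protocatechuic acid dose is unlikely to cause such trouble.

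Report 25% inhibition for protocatechuic acid at 500 ppm and take it forward, provided weights and intake are normal. No figure for the gallate's own anti-inflammatory action can be drawn from this design, since its 50% is confounded by probable toxicity. Before starting, replace that arm with a tolerated dose, perhaps 0.05 to 0.1%, and monitor intake, weight, ALT and thymus mass, adding pair-fed controls if intake falls.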